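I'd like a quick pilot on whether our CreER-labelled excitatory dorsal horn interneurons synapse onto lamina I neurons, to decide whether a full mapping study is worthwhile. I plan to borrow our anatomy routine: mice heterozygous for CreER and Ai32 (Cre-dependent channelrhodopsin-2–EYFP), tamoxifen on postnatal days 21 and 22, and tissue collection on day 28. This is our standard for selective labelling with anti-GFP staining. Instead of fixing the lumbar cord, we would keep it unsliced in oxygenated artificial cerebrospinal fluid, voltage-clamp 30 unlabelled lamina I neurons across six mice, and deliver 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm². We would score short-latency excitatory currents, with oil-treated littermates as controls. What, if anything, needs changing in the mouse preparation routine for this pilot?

For this pilot to tell us anything, the right interneurons have to recombine, their connections have to survive, and the light has to make them fire. Your anatomy supports the first, and leaving the cord unsliced helps with the second. Oil-treated littermates cover tamoxifen-independent expression and light artefacts, while ten seconds between pulses should allow reasonable recovery.

That leaves firing, which the anatomy routine has never had to deliver. Anti-GFP staining amplifies a small amount of protein into a convincing signal, but a spike needs plenty of channelrhodopsin in the membrane, because each channel passes so little current. Collecting on day 28 allows only six or seven days for tamoxifen to act, the stop cassette to be removed, and protein from one Ai32 allele to accumulate and spread along axons. I'd expect levels still to be climbing then.

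Could the stimulus make up for that? Well, 1.3 mW/mm² is only around the half-activation range for the channel, and scattering will reduce it below the cord surface. Brighter light would help, but only until the available channels saturate. So we could see few or no responses in 30 cells despite real connections. The oil controls would look just the same, and you might drop a worthwhile study.

We could gain time by dosing earlier, but the driver may label different cells in younger pups, which would sacrifice the selectivity you've established. Waiting longer preserves that. Older cords are more myelinated and harder to image and oxygenate, though lamina I is at the surface, so that seems the better cost to accept.

I'd keep the genotype and tamoxifen on days 21 and 22, and move recording to about four weeks later, around day 50, for both groups. Since that interval is an estimate, make cell-attached recordings from a few EYFP-positive interneurons in the first cord, and confirm that your pulse reliably makes them spike before counting any silent lamina I neuron as a negative.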